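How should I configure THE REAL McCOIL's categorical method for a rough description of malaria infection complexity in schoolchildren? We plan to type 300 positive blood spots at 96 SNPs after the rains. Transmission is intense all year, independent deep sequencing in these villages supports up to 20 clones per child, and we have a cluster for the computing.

Best answer: You have to give a model a range for a count it cannot observe. A range extending far beyond reality leaves room for wild estimates. With this program at low transmission, a maxCOI of 20 can let single-clone samples receive values in the high teens, at least in simulation.

That objection depends on the upper values being implausible locally. Your sequencing supports 20 clones, so a wide range describes your population, and narrowing it would hide real complex infections.

Use the customary generous setting, with maxCOI at 20 and the starting value, M0, inside that range. Run the chains as usual and present the output as the rough description you intend, since SNPs resolve heavily mixed infections poorly.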